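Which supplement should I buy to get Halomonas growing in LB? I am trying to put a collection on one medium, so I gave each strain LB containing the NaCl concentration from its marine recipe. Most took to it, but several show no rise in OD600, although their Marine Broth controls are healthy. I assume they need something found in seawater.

Try more NaCl before buying anything. Halomonas often needs more salt in LB than in marine media, so failure at the old concentration does not demonstrate a missing nutrient. Use 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre. Expect this alone to recover most failing strains listed at 2–5%. Use 20 g NaCl per litre as the fallback. Allow 14 days from frozen stock, and confirm growth by subculturing in the same medium. Call a supplement required only if adding it restores growth.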